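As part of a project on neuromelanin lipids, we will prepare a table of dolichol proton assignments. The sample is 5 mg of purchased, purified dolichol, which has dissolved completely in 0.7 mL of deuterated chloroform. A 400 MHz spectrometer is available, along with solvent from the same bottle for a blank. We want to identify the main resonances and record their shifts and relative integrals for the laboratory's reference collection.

We will assign the main peaks directly from one spectrum of this solution, after comparing it with the solvent blank. That approach would be unsafe for an extract of neuromelanin itself. Only about 5% of the pigment dissolves, so loosely associated traces released by the solid can look like major components, and assignment requires repeated extraction of the pellet and diffusion measurements. Here, milligrams of a purified compound have dissolved completely. There is no pellet, and a trace impurity remains a trace in the tube. The routine procedure is therefore sufficient.

1. We will transfer the solution to a clean, dry tube, equilibrate it at 25 °C, and lock, tune and shim as usual.
2. We will acquire an ordinary proton spectrum, beginning with 32 scans and allowing enough relaxation time for reliable integration. This concentration needs neither water suppression nor an overnight run.
3. We will record the blank with the same settings, reference both spectra to residual chloroform at 7.26 ppm, and correct their phases and baselines.
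4. We will exclude solvent signals, noting that water near 1.56 ppm may overlap the methyl region and inflate its integral.
5. We will assign the signals around 1.6–1.7 ppm to methyl protons, those near 2.0 ppm to allylic methylene protons, and those near 5.1 ppm to olefinic protons, and then integrate each region.
6. We will confirm that the 5.1 ppm protons correlate with those at 2.0 ppm in COSY and with carbon near 125 ppm in HSQC. Weak signals will be checked against the expected end-group resonances before any is listed as an impurity.

The final table will give shifts, relative integrals and supporting correlations. It will also state the solvent and temperature, since shifts may differ slightly in the DMSO-d6 used for pigment samples.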